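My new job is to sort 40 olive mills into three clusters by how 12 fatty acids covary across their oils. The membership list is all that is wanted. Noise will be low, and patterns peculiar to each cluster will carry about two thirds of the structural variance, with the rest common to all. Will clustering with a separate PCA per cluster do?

I would worry if I had to count shared components, since with moderate noise, separate fits often leave identical ones below .95 congruence however they are rotated. Then I would fit jointly and see where freeing more components stops improving fit.

But I only need memberships. With little noise and specific patterns this strong, joint fitting doesn't improve clustering. I'll standardize within mills, fit each cluster's PCA, move each mill to the cluster that reconstructs it best, and repeat until stable, keeping the best result across starts.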